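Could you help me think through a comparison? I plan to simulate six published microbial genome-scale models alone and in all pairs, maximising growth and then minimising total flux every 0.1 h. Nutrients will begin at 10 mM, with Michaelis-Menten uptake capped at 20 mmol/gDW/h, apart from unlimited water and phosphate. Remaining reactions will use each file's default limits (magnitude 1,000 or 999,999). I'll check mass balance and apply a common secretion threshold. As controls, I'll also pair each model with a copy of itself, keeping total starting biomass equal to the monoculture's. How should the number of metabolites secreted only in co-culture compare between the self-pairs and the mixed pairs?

Two identical copies sharing the monoculture's biomass see the same concentrations and solve the same problem, so their summed exchanges reproduce the monoculture. Different species can supply new substrates or alter each other's nutrient depletion, opening new secretion routes.

The differing default limits would matter only if fluxes reached them. With uptake capped at 20, even 1,000 is fiftyfold higher, and flux minimisation suppresses needless loops. Each model also keeps its limits alone and paired.

Expect essentially zero co-culture-only metabolites in self-pairs, barring numerical noise or tied optima. Mixed pairs should average more, although some may also give none.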